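Anyone skimming an RNA staining protocol might decide that its caustic bleaching step belongs first, before the delicate probes go on. That order actually weakens the staining, probably because alkali attacks the target RNA. Once the probes and their amplifiers are assembled, they come through bleaching well enough to give countable spots.

An equally natural guess is that detergent will abolish the signal from tiny membrane vesicles, counted by a pair of surface proteins. With Tween-20 the signal can climb, probably because each vesicle breaks into several detectable pieces. Both guesses underrate how much rough treatment a detectable feature can take.

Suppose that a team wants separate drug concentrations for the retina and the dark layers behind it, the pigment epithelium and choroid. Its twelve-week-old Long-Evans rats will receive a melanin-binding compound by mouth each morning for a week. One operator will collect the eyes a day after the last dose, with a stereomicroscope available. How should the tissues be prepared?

Once more there is a chemical step that most people would rule out unthinkingly. Fixative is this experiment's bleach or detergent, and the compound is the signal expected to vanish. Yet dissecting fresh, like bleaching early, backfires. Pigment clings to the soft retina, and if it comes from tissue a hundred times richer in drug, one part in a hundred doubles the reading. The team would overstate delivery.

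The analogies only suggest testing fixation. It is a particular fact about rat eyes, still unexplained, that a short fix loosens the retina while sparing much of the drug. The scant evidence indicates roughly full recovery in pigmented animals and half to two-thirds in albinos.

The team should draw the ocular fluids before removing each eye, then immerse it in 2 mL of 10% neutral buffered formalin for 90 minutes at room temperature. Less time leaves the layers too soft to peel, and more makes them brittle. A pilot should compare fixed and fresh eyes from the same rats, with the rear layers kept together, to check that this compound stays.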